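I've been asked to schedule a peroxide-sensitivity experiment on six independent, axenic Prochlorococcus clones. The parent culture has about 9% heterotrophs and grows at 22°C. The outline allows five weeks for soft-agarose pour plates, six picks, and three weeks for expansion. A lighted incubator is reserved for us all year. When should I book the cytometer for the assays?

Incubator space would normally be the worry with such a slow grower, but ours is secured.

What bothers me is that six picks are assumed to give six pure lines, from a material that immobilises only some of its inhabitants. Anything still mobile can rejoin a colony while it grows. That probably explains the frequent contamination of pour-plate picks. Here, passengers that destroy peroxide would make Prochlorococcus look too tolerant, or, if I caught them, cost me another round. Liquid dilution is a poor fallback, since lone cells often need heterotrophs.

So I'll build the calendar around keeping helpers close but out of reach. They go into 0.3% nutrient agarose at 100,000/mL, beneath a freshly placed 0.2 µm filter. I'll spot 10 µL drops down to 125 cells/mL and dry them completely. At week two, undiluted controls should be growing. At weeks four to six, I'll check for about 1.25 colonies per dilute spot, to support clonality, and pick two dozen, allowing for half being contaminated.

This strain may need a different helper, so week ten gets only a provisional booking. I'll confirm it once six expanded clones pass broth and SYBR checks.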